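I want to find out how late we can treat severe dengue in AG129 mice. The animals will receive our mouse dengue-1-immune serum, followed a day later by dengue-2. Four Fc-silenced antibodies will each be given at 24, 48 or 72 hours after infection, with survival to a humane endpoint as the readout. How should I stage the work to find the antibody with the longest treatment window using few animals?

Most people would test all four at 24 hours and abandon the failures. That can lose a useful antibody, because in these mice some Fc-silenced antibodies fail against one mouse serum but protect against at least one human serum. An apparent lack of any window may hold only for your pool.

Begin in K562 cells. Find the peak enhancing dilution of your pool and of two or three human sera, preferably also dengue-1-immune. At each peak, and threefold above and below, test the candidates at 1,000 ng/mL with strong and nonbinding controls. Retain any that cut infection below roughly half the serum-only value where the nonbinder does not. That mark is a guide to protection and has not been validated for rejection. Order the candidates using suppression together with neutralization.

Next, test the retained antibodies at 24 hours against a mouse and a human serum, including nonimmune-serum and nonbinding-antibody groups. The human challenge might simply be milder, so report every window with its serum and dose. Reserve antibodies that protect against only one, and spend the later time points on those that protect against both.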